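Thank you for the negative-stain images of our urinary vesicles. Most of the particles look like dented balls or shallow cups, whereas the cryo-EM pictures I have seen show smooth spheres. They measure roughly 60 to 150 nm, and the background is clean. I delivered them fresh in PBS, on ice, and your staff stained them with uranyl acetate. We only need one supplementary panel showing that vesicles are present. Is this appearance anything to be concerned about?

No, this is the normal appearance of vesicles in negative stain. They partly collapse as they dry on the grid, and uranyl acetate pools in and around the hollow, giving a cup or dented ball. Cryo-EM keeps them hydrated in vitreous ice, so they stay round. A range of 60 to 150 nm is typical for small urinary vesicles, and the clean background suggests little contaminating protein, including the uromodulin filaments common in urine preparations. There is no need to repeat anything or arrange cryo-EM.

For the panel, I would use one wide field showing several vesicles, with a close-up inset of one or two. Scale bars of about 500 nm and 100 nm, respectively, usually work well. Choose a representative area, export it from the original file as a TIFF, and apply any brightness or contrast adjustment to the whole image. Add the scale bars before resizing so that they stay accurate.

The legend could read, "Transmission electron micrograph of urinary extracellular vesicles negatively stained with uranyl acetate, showing the cup-shaped appearance typical of dried preparations." For the methods, state that the sample was supplied unfrozen in PBS, and take the microscope model, voltage, grid type and stain concentration from our session record.

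Call them extracellular vesicles rather than exosomes, since shape cannot show how they formed. If you quote sizes, describe them as approximate, because drying and flattening change the diameter, and expect particle tracking to give somewhat larger values. Together with a marker blot, such as CD9 and TSG101, these images should give reviewers what they expect.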